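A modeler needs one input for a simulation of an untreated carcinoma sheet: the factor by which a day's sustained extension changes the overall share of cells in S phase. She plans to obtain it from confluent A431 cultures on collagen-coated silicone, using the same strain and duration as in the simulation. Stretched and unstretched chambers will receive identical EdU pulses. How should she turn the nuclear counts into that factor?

The calculation follows from what a labeled nucleus represents. A cell takes up EdU if it is copying DNA during the pulse, whichever signals brought it there. The labeled fraction therefore estimates the share of replicating cells after all those signals have acted.

Call this fraction p₀ in unstretched chambers and p₁ in stretched ones. The simulation needs a multiplier M such that p₁ = M × p₀. It follows that M = p₁/p₀.

Combining all signals in one number becomes a problem when someone wants the contribution of adherens junctions alone. Confluent A431 cells can show no clear response to stretch, yet show a junction-dependent decrease when focal adhesion kinase (FAK) is inhibited, probably because stretch-activated FAK otherwise compensates. Laboratories disagree on that result, and anyone studying junctions should check it with parallel vehicle and inhibitor pairs.

Here the requested quantity is the overall change in an untreated sheet. Whatever FAK contributes belongs in M, so the ordinary comparison is correct whether or not opposing signals are present.

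1. Seed paired chambers from one suspension and grow them to equal confluence.
2. Randomly assign one of each pair to the simulated strain and duration, and handle its partner identically without extension.
3. Pulse both with EdU for the same final interval, and check that the sheets remain attached.
4. Count labeled and total nuclei in fields chosen without regard to labeling, and pool the fields within each chamber.
5. Compute p₁/p₀ for each pair, and repeat with independent cultures.
6. Average the logarithms of the ratios, calculate a confidence interval, and convert back to the original scale.

A well-determined value near one would be a valid input, meaning that stretch barely changes the overall S-phase share. She should enter the measured M in the simulation and use its interval for the sensitivity analysis.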